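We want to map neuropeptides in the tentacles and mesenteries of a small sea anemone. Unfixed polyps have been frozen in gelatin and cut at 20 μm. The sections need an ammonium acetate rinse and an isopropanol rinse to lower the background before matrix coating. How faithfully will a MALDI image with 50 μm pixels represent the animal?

A pixel reports whatever lies there after preparation, so consider the forces acting beforehand.

As the rinse evaporates, menisci form in the tissue's pores and exert a pressure of about 2γ/r, where γ is surface tension and r is pore radius. For isopropanol, γ is roughly 0.02 N/m, giving 0.4 MPa at 100 nm. That may tear thin, unfixed tissue across whole pixels. Evaporation rate is absent from the formula, so a desiccator shares this problem with a nitrogen stream. Removing the stress requires removing the liquid–gas interface, which leads to supercritical drying.

Transfer the section, still wet, into isopropanol in a critical point dryer. Fill slowly with liquid CO₂, purge for 4 min or until the alcohol is gone, and hold above 1200 psi and 31 °C for 4 min. Keep the chamber warm while bleeding slowly to 550 psi, then vent and apply matrix.

Support is qualitative and limited to planarians. Dry adjacent anemone sections conventionally, and compare cracks, peptide intensity and signal outside the tissue.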